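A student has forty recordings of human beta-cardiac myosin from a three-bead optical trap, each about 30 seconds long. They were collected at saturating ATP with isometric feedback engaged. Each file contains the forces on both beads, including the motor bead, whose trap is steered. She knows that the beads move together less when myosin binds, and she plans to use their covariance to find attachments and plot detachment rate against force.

**Question 1. She ends an event only when covariance fully regains its unbound mean. Why might her plot still be wrong?**

With feedback running, covariance can reach that level in spikes lasting under about 5 ms, although myosin has not let go. One attachment then becomes several. The false-detachment rate roughly adds to the true rate, which matters most where detachment is slow, so the load dependence flattens. Early fragments also appear to bear too little force, because the supposed baseline after them is still loaded. Deleting short events leaves the longer fragments uncorrected.

**Question 2. How should she process the files?**

She should compute covariance in the shortest sliding window that distinguishes bound from unbound, usually 8–15 ms, and fit two Gaussians to each recording's values. Candidates run from the unbound mean to the bound mean and back, with edges refined at the threshold minimizing overlap.

Next comes the decisive step. She joins consecutive candidates if their gap lasts less than two windows and motor-bead force fails to return to baseline within it. The mean and noise of nearby long unbound stretches supply that baseline and its tolerance.

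Only afterward does she remove events below the dead time of two windows, allowing for this cutoff when fitting rates. She averages motor-bead force from 2 ms after binding to 2 ms before final release. She subtracts the baseline taken about 4 ms after release, having confirmed that force has relaxed by then.

**Question 3. Suppose her window is 10 ms and two gaps each last 4 ms. Load persists through the first but falls to baseline in the second. Which should she close, and how can she check?**

She closes only the first, since the second indicates real release and rebinding. She should overlay joined events on the force trace, remembering that the test is uninformative near zero force and that slow feedback can conceal real release. Her 20 ms limit is not a tested optimum, so she should refit with other limits and with no joining, and report the fraction joined.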